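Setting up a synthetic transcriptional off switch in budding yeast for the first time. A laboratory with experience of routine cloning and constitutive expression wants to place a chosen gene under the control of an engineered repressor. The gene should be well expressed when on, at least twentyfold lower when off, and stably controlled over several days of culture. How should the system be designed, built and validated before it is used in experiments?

Use TetR fused to a nuclear localisation signal and a repression domain such as Mxi1 or Tup1, acting on a strong promoter carrying tet operators, with both parts integrated at single copy. Integration avoids the plasmid loss that undermines long cultures. Prefer TetR to the zinc finger Zif268, which can stall growth when fused to Tup1, probably because its much shorter site also occurs near essential genes. With TetR, doxycycline turns the gene on. If adding drug must turn it off, use a reverse TetR repressor, or the established tTA Tet-Off system if an activator is acceptable.

Start from a published operator-bearing GAL1 promoter for galactose, or a TDH3 or ADH1 derivative for glucose, with two or three operators near the TATA box. Build versions with weak, medium and strong repressor expression, and test them with GFP first. Confirm integration junctions and keep three independent clones.

Titrate doxycycline from 0 to 10 µg/ml, protected from light, and measure by flow cytometry after 16 hours in log phase. Include nonfluorescent and repressor-free controls, and subtract autofluorescence before calculating the ratio. Leakiness calls for more repressor, while a weak on state calls for less repressor or repositioned operators.

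Then substitute the real gene, removing any native copy, and confirm twentyfold repression by RT-qPCR and western blot. Passage both states for five days with fresh drug, watching growth and escape. Stable proteins need over four doublings to fall twentyfold, so add a degron if speed matters.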